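How far would you trust a human figure in a mouse experiment? When immune cells unload cholesterol into human serum, one transporter does a substantial share of the work. Expect that share with mouse serum and you overestimate it severalfold, possibly because mice have less of the particle it loads. A number carried between systems brings its origins along. I thought of this over your proposal.

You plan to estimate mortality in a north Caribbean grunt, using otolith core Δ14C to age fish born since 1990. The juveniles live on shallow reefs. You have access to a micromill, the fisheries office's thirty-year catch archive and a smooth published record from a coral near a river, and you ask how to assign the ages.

It would be easy to let a record from one organism speak for another, and so inherit whatever separates them. The coral would be your human serum, the grunts your mice, and its yearly Δ14C the borrowed expectation.

The analogy cannot supply the direction, and neither can the map. Freshwater can lower Δ14C, yet in your region a coral near a river can run roughly 5‰ above the fish, for reasons still untested. Because the curve falls, it reaches each core's value about two years late. Your grunts would look too young, and mortality inferred from their lifespan too high.

Please measure the gap first. Ask the archive for 25 to 30 otoliths with capture dates spread over its three decades and several sites. Use young-of-the-year otoliths whole, and take about 0.2 mm from adult edges. Date each sample to when it was half formed, fit a line with 95% prediction intervals, and see whether the coral differs in level or slope. Assign your ages from the line the fish give you.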